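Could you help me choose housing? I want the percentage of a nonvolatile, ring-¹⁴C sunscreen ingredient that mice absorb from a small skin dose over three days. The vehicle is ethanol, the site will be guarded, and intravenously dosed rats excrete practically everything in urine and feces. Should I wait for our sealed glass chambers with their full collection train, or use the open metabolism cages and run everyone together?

Your case for open cages rests on how a different animal handles a different route. Expectations moved like that tend to paint the new system in the old one's colours. Microscopists meet this when a fluorescent protein that excels in purified form proves unexpectedly dim in fish embryos, for reasons unknown, and their images are underexposed.

Your rats are the purified protein. If mice turn some absorbed compound into CO₂, open cages will lose it, and you will report too little absorption.

Wait for the chambers. Low volatility, a ring label and negligible rat exhalation don't exclude this loss, and even oral mouse data wouldn't set its ceiling. Limited evidence puts it as high as roughly a quarter of absorbed label after a low skin dose, with no established explanation. Pull the exhaust through two isopropanol traps and then two of 1 N sodium hydroxide, all iced. Replace them at 4, 8, 12 and 24 hours, then daily, and count exhaled label as absorbed.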